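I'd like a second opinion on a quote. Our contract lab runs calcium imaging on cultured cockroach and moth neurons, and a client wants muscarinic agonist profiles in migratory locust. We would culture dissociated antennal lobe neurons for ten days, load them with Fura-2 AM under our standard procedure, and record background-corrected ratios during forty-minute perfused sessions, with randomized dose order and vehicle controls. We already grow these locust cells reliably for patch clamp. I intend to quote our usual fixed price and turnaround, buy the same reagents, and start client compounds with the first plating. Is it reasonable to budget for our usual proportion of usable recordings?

Your usable fraction depends on healthy cells, stable recordings and enough responsive dye in the cytosol. Reliable patching largely settles cell health, provided those cultures reach a similar age. Muscarinic desensitization and drift over forty minutes are possible, but randomized dosing and vehicle controls address them as well as they do in your other species. Some neurons may lack muscarinic responses, though muscarinic signalling is widespread in insect nervous systems, so I wouldn't expect a silent culture.

That leaves the dye, about which patch clamp tells you nothing. AM loading was worked out in vertebrate cells and needs the ester to enter, intracellular esterases to cleave it fully, and the product to stay in the cytosol. Your cockroach and moth neurons evidently manage all three, but esterase activity and dye export vary between species. Locusts also have effective transporters for clearing foreign compounds, although I can't say how active they are in these cultured neurons.

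Would ratioing rescue weak loading? It compensates for moderate differences in dye concentration, but uncleaved Fura-2 AM fluoresces without responding to calcium, and subtracting the surrounding background won't remove it. You could have visible, healthy cells with flattened responses, making the client's agonists look weak. Since that would affect entire platings, extra coverslips wouldn't recover your yield.

I think poor loading or retention is a substantial risk, though not a certain failure, so I wouldn't budget for your usual proportion yet. Quote a short paid pilot on one day-ten plating, using your standard loading and a high potassium challenge at the start and end of forty minutes. Fix the price and turnaround from that yield, and hold the bulk reagent order and client compounds until then, in case you need a different indicator.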